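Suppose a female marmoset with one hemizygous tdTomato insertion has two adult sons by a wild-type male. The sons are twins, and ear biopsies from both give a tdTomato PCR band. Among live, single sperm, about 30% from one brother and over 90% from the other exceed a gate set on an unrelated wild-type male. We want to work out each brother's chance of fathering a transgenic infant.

The brothers shared a fetal circulation, so either may have the other's blood cells. An ear biopsy therefore contains DNA from two possible sources, and its band cannot establish inheritance.

Next consider fluorescence, which measures protein. A carrier's spermatids share protein through cytoplasmic bridges, so sperm lacking the gene also glow. A non-carrier's sperm can glow substantially too, perhaps through protein from sibling-derived immune cells, although observations are scant and that mechanism is unproven. Because the whole peak tends to shift, the percentage only describes how far it crosses the gate.

It follows that we need each male's own DNA. Run transgene PCR on sperm and on skin fibroblasts that have been cultured, frozen, thawed and recultured for at least five days to deplete blood cells. Include host-gene, positive and negative controls, and resolve weak or conflicting results with purified sperm.

Only a confirmed carrier enters the calculation. Each inherited, unlinked, hemizygous insertion is missed with probability 0.5, so n insertions give 1 − 0.5^n. Here, two positive tests predict 50% transmission, and two negative tests predict none.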